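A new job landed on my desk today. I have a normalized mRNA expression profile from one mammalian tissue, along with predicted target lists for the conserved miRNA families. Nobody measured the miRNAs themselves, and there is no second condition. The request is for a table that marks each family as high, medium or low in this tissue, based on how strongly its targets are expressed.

I can justify only two categories. Depressed targets hint at plenty of miRNA, but I should expect about the same abundance whether targets are average or high. High sets lean toward long, GC-poor 3′UTRs, so I might be seeing what kind of genes they are, with no release from repression involved.

So I'll test downward only, with all expressed predicted targets as my reference. Hits become "possibly abundant", and everything else becomes "no repression detected". If they need a "low" column, someone will have to assay the miRNAs directly.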